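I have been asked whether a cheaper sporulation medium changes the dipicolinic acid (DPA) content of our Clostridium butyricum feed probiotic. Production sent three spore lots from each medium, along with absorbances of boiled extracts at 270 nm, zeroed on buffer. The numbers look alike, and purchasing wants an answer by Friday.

I can't approve this yet. Other compounds absorb at 270 nm, so spores almost devoid of DPA can read high before they are even heated. Whether this species does so is unknown to me, so I'll check.

I'll divide every lot equally, give one half an hour's boiling and the other an hour at 37°C, and subtract the unboiled supernatant's absorbance from the boiled one's. Then I'll measure both by terbium fluorescence against DPA standards. If the methods conflict, I'll believe terbium, as long as it recovers a DPA spike.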